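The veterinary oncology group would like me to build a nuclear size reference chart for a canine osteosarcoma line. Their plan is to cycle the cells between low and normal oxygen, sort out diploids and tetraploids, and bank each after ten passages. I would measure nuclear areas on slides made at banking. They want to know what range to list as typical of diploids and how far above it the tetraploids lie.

Everything on this chart hangs on which cells I call typical. I know that in a human Ewing sarcoma line, diploids sorted after severe hypoxia go from normal nuclei to enlarged ones within 6–10 passages, ending up like their tetraploid siblings. Unexposed diploids don't, and the reason is unresolved. This isn't established for dog cells or cycling oxygen, so I have to check. If it happens here, my diploid range would be too high and the tetraploids would look unremarkable.

I'll request both fractions from a culture kept in normal oxygen throughout, passaged in step with the others. All sorting should pair DNA staining with a cell cycle reporter, to keep G2/M diploids out of the tetraploid pool. I'll make slides of the four fractions and parental cells after sorting and at banking, then track each against itself.

Should both diploid pools shift, I'll review culture, sorting and imaging. Should only the cycled pool enlarge, I'll measure its DNA content before labelling its vials. The chart's diploid range will come from stable, never-exposed diploids.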